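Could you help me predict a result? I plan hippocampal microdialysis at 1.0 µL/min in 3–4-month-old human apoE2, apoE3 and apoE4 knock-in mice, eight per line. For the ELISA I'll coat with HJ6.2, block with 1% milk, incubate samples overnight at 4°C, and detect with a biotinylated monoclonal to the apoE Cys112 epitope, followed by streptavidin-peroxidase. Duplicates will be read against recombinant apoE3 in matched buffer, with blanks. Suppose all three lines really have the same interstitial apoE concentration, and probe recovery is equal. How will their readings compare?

ApoE starts in the interstitial fluid on lipoprotein particles, and only a small fraction crosses even a high-cutoff dialysis membrane at 1.0 µL/min. With equal concentrations and equal recovery, the three sets of dialysates contain the same amount. HJ6.2 capture should then retain apoE from all three lines, and the milk block contributes at most a common background.

The paths separate at detection. ApoE2 has cysteine at positions 112 and 158, apoE3 has cysteine at 112 and arginine at 158, and apoE4 has arginine at both. A monoclonal specific for the Cys112 epitope therefore recognises apoE2 and apoE3, but apoE4 lacks the defining residue. Captured apoE4 stays on the plate while the detection antibody washes away, leaving little for streptavidin-peroxidase to bind. Equal readings would require the antibody to tolerate replacement of cysteine by a larger, charged residue almost perfectly, which is implausible for this specificity. The apoE3 standards and blanks would look normal and give no warning.

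A smaller concern is that Cys112 can form disulfides, which could hide the epitope in some apoE2 and apoE3 molecules. Together with lipidation, this could shift their readings relative to each other or to the recombinant standard, but it is likely to be modest beside complete absence of the epitope.

The expected result is that apoE2 and apoE3 will give broadly similar readings, while apoE4 will read at or near the blank, falsely suggesting that those mice have almost no interstitial apoE. The detection antibody should be replaced with a pan-apoE antibody that binds away from residues 112 and 158 and does not compete with HJ6.2. Equal amounts of all three isoforms, ideally lipidated, should be shown to give matching curves before dialysates are assayed. An apoE4 standard alone would not rescue the present antibody pair.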